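To find the alginate yield of a seaweed extract, chemists add calcium chloride and weigh what precipitates. After mild extraction, however, much of that solid is other material, including fucose-rich polysaccharide. The weight can greatly exaggerate the yield, and it takes analysis of the constituent sugars to tell how much is alginate.

To follow benzene degradation, microbiologists may track the nitrite that a culture makes from nitrate. Yet a heavily diluted community can make plenty while its benzene remains intact, probably by using medium additives first. Only measuring benzene shows whether degradation has begun.

Each method gives a sum the name of just one of its terms.

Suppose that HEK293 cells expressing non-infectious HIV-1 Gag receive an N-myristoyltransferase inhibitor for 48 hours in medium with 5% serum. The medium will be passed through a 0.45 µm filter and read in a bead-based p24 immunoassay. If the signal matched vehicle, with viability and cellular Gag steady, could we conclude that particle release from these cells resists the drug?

This reading is also a sum, and a sum can hide the collapse of one term.

| | Seaweed | Culture | Gag cells |
|---|---|---|---|
| Measured | Solids | Nitrite | Filtered p24 |
| Wanted | Alginate | Benzene use | Particles |
| Also counted | Other precipitated matter | Probably use of additives | Any soluble Gag |

Both forms of Gag pass the filter, so particles could be overestimated and a working drug dismissed. Unlike the seaweed solids, though, both forms contain the same protein, so they must be separated physically.

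Resistance would not be established. In a macrophage-like line, inhibiting myristoylation roughly triples supernatant p24 while particles fall below detection, apparently because unassembled Gag is released. In HEK293 cells, that is a suspicion to test.

Keep an aliquot for total p24, and pellet the rest through 20% sucrose at about 120,000 g for one hour at 4°C. Blot equal proportions for Gag and compare with vehicle. An undiminished band would support continued release. A fading band would indicate that release has fallen despite the steady immunoassay signal.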